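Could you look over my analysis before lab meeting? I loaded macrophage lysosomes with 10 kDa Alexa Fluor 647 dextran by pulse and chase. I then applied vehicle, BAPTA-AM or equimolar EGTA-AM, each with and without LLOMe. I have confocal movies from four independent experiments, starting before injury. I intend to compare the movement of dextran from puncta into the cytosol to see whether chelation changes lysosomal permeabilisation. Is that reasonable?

Yes, go ahead. Chelators can confound damage measurements that rely on protein recruitment. Galectin-8, in particular, can need local Ca²⁺ signals and may disappear under BAPTA-AM while membranes remain broken. Your dextran was already inside the lysosomes and leaves by diffusion, so there is no recruitment step to block. Its dye is also largely insensitive to pH.

1. Outline the cells and segment their dextran puncta using the same rules in every arm. Check that starting loads are similar and that the signal is unsaturated.
2. Subtract background and calculate the fraction of each cell's fluorescence lying outside puncta in each frame.
3. At a time chosen in advance, subtract the mean fraction without LLOMe from the mean with LLOMe, separately for each arm and experiment.
4. Compare those increases between arms as four paired replicates, and show the full time courses alongside them.

A smaller increase under chelation can be read as less leakage, and a larger one as more. State the dextran size in your conclusion, since the assay reports openings large enough to pass that probe.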